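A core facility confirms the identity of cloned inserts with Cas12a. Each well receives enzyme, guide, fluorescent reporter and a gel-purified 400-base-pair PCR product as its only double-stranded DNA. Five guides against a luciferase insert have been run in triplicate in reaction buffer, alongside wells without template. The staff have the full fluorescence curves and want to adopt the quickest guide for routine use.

Start from what produces the curve. The time to signal reflects finding the target, activating the enzyme and cutting the reporter. Abundant unrelated DNA adds a delay, roughly the number of visits to sites with a PAM and matching seed multiplied by the time spent at each. That delay can differ severalfold between guides with equal site counts. It tends to be smallest when the first eight spacer bases are purine-rich and low in GC, and largest when they are pyrimidine-rich, especially in uracil.

Here the only double-stranded DNA is the purified target fragment. With essentially no competing sites to visit, the added delay is negligible. The buffer curves therefore already represent working conditions, and the ordinary comparison is correct.

Subtract each guide's no-template signal, find the time at which each replicate reaches half its plateau, and average the three values. Adopt the guide with the shortest time, provided its blank stays low. There is no reason to overrule that measurement because of seed composition or to add a background DNA challenge.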